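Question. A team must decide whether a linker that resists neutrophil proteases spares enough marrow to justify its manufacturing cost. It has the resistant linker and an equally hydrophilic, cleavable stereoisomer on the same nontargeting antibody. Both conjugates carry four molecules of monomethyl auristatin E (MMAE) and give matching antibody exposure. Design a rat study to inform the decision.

Model answer. Unequal clearance is the obvious concern, but matching exposure disposes of it. The harder choice is when to accept that nothing has happened. Until a gradual effect has had time to develop, it cannot be told from no effect. Mouse stem-cell models of the blood-brain barrier, for instance, look leaky on the two-day human schedule, yet seal in about a week.

The usual marrow screen, four to seven days after one dose, suits rapid injury, which appears to track hydrophobicity. Cleavage-related injury probably accumulates. These equally hydrophilic conjugates could therefore tie, and a useful linker be judged a waste of money.

Give vehicle or either conjugate at 10 mg/kg intravenously on days 1, 8, 15 and 22, using five or six rats per group. Base the decision on neutrophils and reticulocytes on days 22 and 29, confirmed by day 29 marrow histology.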